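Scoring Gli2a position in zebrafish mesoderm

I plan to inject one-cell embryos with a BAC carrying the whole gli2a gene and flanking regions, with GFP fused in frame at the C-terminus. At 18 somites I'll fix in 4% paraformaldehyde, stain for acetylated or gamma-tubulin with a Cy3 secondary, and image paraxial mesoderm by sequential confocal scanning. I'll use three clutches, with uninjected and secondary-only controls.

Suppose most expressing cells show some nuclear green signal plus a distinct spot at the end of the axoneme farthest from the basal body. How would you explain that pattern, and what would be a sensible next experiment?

Let's first ask whether GFP could make that spot. Free GFP, at 27 kDa, can diffuse into cilia, but it has no tip-targeting signal. A ciliary tip holds roughly 0.01 femtolitres, against several hundred for the cell, so passive filling would give a faint signal. A distinct distal spot needs local concentration, which points to the Gli2a portion.

Could we be overloading the system? Injected BACs are mosaic and vary in copy number, so bright cells might saturate Sufu and show extra nuclear protein. But we have native regulatory sequences, and a pattern shared by most expressing cells, including dim ones, is unlikely to be overflow. Timing is comfortable too, since GFP matures in roughly an hour and we fix at about eighteen hours.

We also need to tell tip from base. These cilia are a few micrometres long, against roughly 0.25 µm lateral resolution, so that is easy for cilia lying in the image plane, with gamma-tubulin identifying the base.

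We would therefore read this as Gli2a concentrating at primary cilium tips and also entering nuclei, as expected for a Hedgehog effector. Our C-terminal tag follows full-length protein, while the processed repressor loses it, and fixed images don't prove movement from tip to nucleus. Next we should test Hedgehog dependence, comparing cyclopamine, vehicle and shh mRNA. We would stain both tubulins in separate colours and measure tip and nuclear intensity at matched expression and distance from the notochord, expecting tip enrichment to rise with activation and fall with inhibition.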